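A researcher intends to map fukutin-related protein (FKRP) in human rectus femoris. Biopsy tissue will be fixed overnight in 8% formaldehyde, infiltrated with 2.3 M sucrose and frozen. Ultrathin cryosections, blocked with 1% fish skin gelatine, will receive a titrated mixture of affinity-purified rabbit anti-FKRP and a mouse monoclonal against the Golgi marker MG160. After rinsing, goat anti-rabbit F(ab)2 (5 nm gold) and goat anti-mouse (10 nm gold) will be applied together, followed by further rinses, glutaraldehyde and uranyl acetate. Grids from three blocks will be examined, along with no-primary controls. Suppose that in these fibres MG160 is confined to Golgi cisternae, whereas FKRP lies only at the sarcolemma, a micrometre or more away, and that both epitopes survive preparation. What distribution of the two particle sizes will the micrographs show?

The two particle sizes will be separate. The 5 nm particles, reporting FKRP, will follow the sarcolemma, while the 10 nm particles, reporting MG160, will cluster over Golgi cisternae, which in muscle fibres form small stacks near the nuclei and between myofibrils. There will be occasional stray particles, but no systematic mixing of the two sizes.

Each particle size is tied to one antigen because the primary antibodies come from different species. The anti-rabbit conjugate recognises the FKRP antibody, and the anti-mouse conjugate recognises the MG160 antibody. Both secondaries were raised in goat, so neither is directed against the other, and they can be applied together. Glutaraldehyde is added only after labelling and rinsing, when it secures the bound antibodies and can no longer impair their access to the epitopes.

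The main way to obtain false overlap would be for a secondary to bind the wrong primary, which no-primary controls would not reveal. To change the pattern, though, that binding would have to be a substantial fraction of the intended reaction. Rabbit and mouse primaries with goat conjugates are a standard pairing, the conjugates sold for double labelling are commonly cross-adsorbed, and nothing here suggests poor specificity. Weak residual cross-reaction would add a few misplaced particles without obscuring the two distributions. Titrated primaries, gelatine blocking and rinsing should likewise keep general background low, and the no-primary grids will show how much comes from the conjugates themselves.

Resolution is also ample. A primary and secondary antibody place the gold within roughly 15 to 30 nm of its epitope, whereas the two compartments are at least 1,000 nm apart, more than thirty times that distance. Particles of 5 and 10 nm are readily distinguished on ultrathin cryosections. Across the three blocks, the micrographs should therefore show small gold at the fibre surface and large gold over the Golgi.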